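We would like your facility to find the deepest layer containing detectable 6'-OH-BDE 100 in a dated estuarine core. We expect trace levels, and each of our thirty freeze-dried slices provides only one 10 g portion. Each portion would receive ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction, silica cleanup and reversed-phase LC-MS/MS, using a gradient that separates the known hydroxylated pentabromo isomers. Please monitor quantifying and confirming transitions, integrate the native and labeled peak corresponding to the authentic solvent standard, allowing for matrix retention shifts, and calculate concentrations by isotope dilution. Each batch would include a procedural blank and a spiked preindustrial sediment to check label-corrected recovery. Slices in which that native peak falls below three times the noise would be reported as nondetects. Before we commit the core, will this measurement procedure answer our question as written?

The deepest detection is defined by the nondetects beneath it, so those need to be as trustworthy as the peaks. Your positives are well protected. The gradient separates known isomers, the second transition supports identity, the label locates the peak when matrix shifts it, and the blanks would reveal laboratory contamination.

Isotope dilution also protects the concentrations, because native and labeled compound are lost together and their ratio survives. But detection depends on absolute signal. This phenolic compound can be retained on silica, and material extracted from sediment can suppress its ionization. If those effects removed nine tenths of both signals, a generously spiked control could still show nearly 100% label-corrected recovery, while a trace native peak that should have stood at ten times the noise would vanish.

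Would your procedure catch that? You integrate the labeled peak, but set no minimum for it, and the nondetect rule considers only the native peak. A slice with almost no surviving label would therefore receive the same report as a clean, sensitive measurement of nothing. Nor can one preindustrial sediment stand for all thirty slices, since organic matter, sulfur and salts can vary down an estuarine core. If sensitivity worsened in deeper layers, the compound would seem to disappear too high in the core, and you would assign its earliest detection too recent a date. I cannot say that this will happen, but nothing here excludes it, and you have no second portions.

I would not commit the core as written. Besides those ordinary losses, your integration rule would leave out signal that does reach the detector. This has been observed experimentally for 6'-OH-BDE 100, though the evidence is limited, and your recovery figures would not point to it. Some of the compound, native and labeled alike, turns into a slightly earlier-eluting pentabromo isomer, especially during accelerated solvent extraction. The product shares the same transitions and is easily mistaken for an interference. Its identity and yield are uncertain, so we should first extract spiked expendable sediment and compare it with the solvent standard to see where the extra peak falls and how large it is.

We would then use the label to find both peaks in each injection and divide their summed native areas by their summed labeled areas, treating calibrants the same way. A native signal at either position would need to coelute with its label and show the confirming transition, and we would flag any detection based only on the product. Summing will not repair poor recovery, so slices with too little total label would be reported as inconclusive. With those changes, we can identify your deepest detectable layer with less risk of placing it too high.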